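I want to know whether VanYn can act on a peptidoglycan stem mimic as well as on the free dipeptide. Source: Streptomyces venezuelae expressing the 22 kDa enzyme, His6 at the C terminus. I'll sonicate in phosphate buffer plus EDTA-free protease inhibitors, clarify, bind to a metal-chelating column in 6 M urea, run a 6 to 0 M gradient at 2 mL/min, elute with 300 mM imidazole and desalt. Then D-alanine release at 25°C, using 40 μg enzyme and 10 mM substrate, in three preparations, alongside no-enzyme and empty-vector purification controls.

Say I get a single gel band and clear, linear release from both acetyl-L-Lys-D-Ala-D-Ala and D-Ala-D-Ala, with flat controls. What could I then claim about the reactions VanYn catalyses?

The two substrates test different reactions. Cleaving free D-Ala-D-Ala is D,D-dipeptidase activity, whereas removing the terminal D-alanine from acetyl-L-Lys-D-Ala-D-Ala is D,D-carboxypeptidase activity.

The main thing to consider is whether the activity belongs to VanYn. Streptomyces has its own D,D-peptidases, and a single band cannot exclude a trace of an active contaminant. However, a host enzyme that survived the urea and stuck to the column should also appear in the empty-vector preparation, which is flat. The no-enzyme control excludes spontaneous hydrolysis, and pre-existing D-alanine would give an offset rather than a steady rise. With three preparations agreeing, the attribution to VanYn is sound.

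Refolding from 6 M urea may leave some protein misfolded or without its zinc. That would lower the activity per milligram for both substrates, but it would not explain the clear turnover of either. It only means that my specific activities may underestimate those of fully active enzyme.

When comparing rates, I need to remember that each cleaved dipeptide yields two D-alanines, while removal of the tripeptide's terminal residue yields one. I should therefore halve the dipeptide's release rate to express both as bonds cleaved. These will be rates at 10 mM and 25°C; ranking the substrates by catalytic efficiency would take a concentration series.

I could claim that recombinant VanYn acts on the peptidoglycan stem mimic as well as on the free dipeptide. In vitro, it has both D,D-carboxypeptidase activity, releasing the terminal D-alanine from acetyl-L-Lys-D-Ala-D-Ala, and D,D-dipeptidase activity, hydrolysing D-Ala-D-Ala.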